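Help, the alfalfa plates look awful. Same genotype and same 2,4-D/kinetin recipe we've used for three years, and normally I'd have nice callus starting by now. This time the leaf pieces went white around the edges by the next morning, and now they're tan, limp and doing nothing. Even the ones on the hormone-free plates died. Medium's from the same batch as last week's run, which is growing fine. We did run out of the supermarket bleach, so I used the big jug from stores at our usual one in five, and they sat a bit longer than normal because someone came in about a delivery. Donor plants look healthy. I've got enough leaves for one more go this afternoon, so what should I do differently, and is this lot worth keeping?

This is almost certainly bleach damage. The stores jug is probably stronger, and the longer soak made it worse. Discard this lot, unless any pieces still have firm green centres.

Check the label and dilute to match your old working strength. If the supermarket bleach was 5%, that was 1% hypochlorite, so a 12.5% jug needs about one in twelve. If you can't establish the strength, buy your usual brand.

Sterilise the leaves whole, with a timer, giving half your usual time and the rest half as long. Rinse three or four times in sterile water, then trim off any pale edges and cut your explants. Use the same medium, with only a few pieces per plate to limit contamination losses.

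If they're still green and firm tomorrow morning, you've fixed it.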